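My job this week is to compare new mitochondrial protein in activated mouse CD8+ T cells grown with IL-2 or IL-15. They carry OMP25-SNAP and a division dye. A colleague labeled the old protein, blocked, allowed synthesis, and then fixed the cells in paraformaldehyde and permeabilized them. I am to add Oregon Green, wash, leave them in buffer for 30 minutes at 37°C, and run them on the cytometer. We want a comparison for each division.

The half hour at 37°C deserves a moment's thought. In living activated CD8+ cells, mitophagy keeps sending labeled OMP25 to lysosomes during that interval. Cells with little old label lose their green fastest, which makes rapid turnover resemble weak synthesis. With live samples I would read immediately after cold washes.

These cells, however, were fixed before they reached me. They cannot deliver mitochondria to lysosomes, and their permeabilized compartments cannot maintain an acidic interior. The soak will simply let unbound dye escape. I will keep it and follow the ordinary procedure.

1. I will confirm that both cytokine groups had the same synthesis interval and fixation, and set out the tag-negative and freshly blocked controls with them.
2. I will stain equal cell numbers with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, protected from light.
3. I will wash three times, leave the cells in fresh buffer for the planned 30 minutes, and replace the buffer once more to remove released dye.
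4. I will acquire everything with the same settings and appropriate compensation. Fixation can reduce SNAP labeling and alter autofluorescence, so I want the tagged samples clearly above both controls.
5. I will gate single cells by division number and old-label intensity, then subtract the matching tag-negative median from each green median.
6. I will compare those corrected values between IL-2 and IL-15 within each gate, treating each mouse as a replicate.

There is no reason to rush the tubes onto ice or to add a bafilomycin chase, because there is no ongoing autophagy to inhibit. I will report the result as new reporter present at fixation. As with any such endpoint, it represents what was made and survived during the synthesis interval, and my washout does not bias it.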